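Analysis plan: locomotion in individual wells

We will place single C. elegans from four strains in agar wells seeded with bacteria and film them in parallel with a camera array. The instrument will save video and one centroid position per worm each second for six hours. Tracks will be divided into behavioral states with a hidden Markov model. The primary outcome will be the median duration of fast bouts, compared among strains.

We will fit Student's t emissions with three degrees of freedom, since working experience with such tracks is that Gaussian emissions yield states lasting mere seconds. Inputs will be a reversal flag and asinh-transformed speed, acceleration magnitude and sideways acceleration. During iteration, states will share one covariance, and switching probability will stay at 1/86,400 per frame. We will review video at switches from this model and an otherwise identical Gaussian one. Should brief states prove to be real behaviors, we will retune the penalty or add states. If only Gaussians fragment spuriously, the t fit will supply the primary outcome.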